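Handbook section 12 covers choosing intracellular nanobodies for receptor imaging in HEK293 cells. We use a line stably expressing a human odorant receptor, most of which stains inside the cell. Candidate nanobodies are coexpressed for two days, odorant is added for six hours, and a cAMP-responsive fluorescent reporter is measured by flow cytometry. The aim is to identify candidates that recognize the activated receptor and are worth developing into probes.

Most people would first pick the nanobodies that lower the reporter, reasoning that active-state binders displace G protein. However, a stabilizer present during receptor synthesis may also rescue trafficking. Below saturation, output fold change ≈ surface receptor fold change × fraction of signaling retained per receptor. In yeast, the balance can range from strong inhibition to more than tenfold enhancement. Evidence for enhancement is narrow, chaperoning is inferred from correlation, and neither should be assumed in our cells.

1. Establish the direction first, because every later choice depends on it. Titrate odorant with an irrelevant nanobody and any known binders, all in the screening vector. Subtract background and calculate binder-to-control ratios at zero and maximal odorant separately, which distinguishes basal from agonist-driven effects.
2. Select in the direction of the known binders. Take dim cells if they inhibit. If they enhance, set a bright cutoff where they are most enriched over controls, relaxed enough to keep twofold effects. Without known binders, keep both tails separately, since the binding site does not predict the sign.
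3. Recheck or counter-sort bright candidates without odorant. Keep those at control baseline, because constitutive activators are also bright.
4. Reintroduce each plasmid into fresh cells to exclude host variation. Require enhancers to show a reproducibly higher maximum and an unchanged baseline. Begin at about twofold and adjust for control scatter.
5. Measure surface receptor with and without nanobody, using an extracellular luciferase fragment and a membrane-impermeant partner. Chaperoning predicts that surface and signaling gains will track together, with no effect from the irrelevant nanobody.
6. Test an unrelated receptor and measure an agonist-affinity shift, because reporter changes establish neither specificity nor conformational preference.

Pooled sorting by this scheme is unvalidated, so verify individual clones. Recalibrate for each construct, as enhancement may fade with better trafficking or acute nanobody delivery.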